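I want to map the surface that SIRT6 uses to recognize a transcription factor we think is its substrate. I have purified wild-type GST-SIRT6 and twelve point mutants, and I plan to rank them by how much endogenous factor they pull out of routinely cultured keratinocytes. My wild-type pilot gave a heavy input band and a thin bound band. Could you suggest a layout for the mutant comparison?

Secure the wild-type signal before ranking mutants. Cellular sirtuins may already have removed the acyl group your bait recognizes, leaving abundant protein that binds every construct poorly. Treat living keratinocytes with 10 mM nicotinamide for 24 hours, alongside vehicle controls, adjusting for viability and the factor's acylation and abundance. Adding inhibitor at lysis cannot restore lost groups. Test both lysates on wild-type and GST-only beads without added NAD⁺, dividing each bound signal by its own input. Evidence for pretreatment is limited, so confirm that capture improves, then run all twelve mutants against one pooled, treated lysate.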